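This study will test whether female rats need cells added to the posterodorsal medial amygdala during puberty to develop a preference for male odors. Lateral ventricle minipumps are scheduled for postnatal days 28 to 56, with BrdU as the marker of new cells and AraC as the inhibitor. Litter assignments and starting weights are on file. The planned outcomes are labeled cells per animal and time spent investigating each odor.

The target lies laterally, where preliminary evidence suggests that neither drug penetrates from the ventricle. Both groups will therefore receive daily intraperitoneal BrdU, and pumps will hold only AraC or vehicle. Because this corrects labeling alone, an initial cohort will establish knockdown, defined as 1 − (mean AraC count ÷ mean vehicle count), in the amygdala and a periventricular control. Odor testing will proceed if both show suppression. If only the control does, we will validate local infusion or change targets. If neither does, we will review delivery and dose.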